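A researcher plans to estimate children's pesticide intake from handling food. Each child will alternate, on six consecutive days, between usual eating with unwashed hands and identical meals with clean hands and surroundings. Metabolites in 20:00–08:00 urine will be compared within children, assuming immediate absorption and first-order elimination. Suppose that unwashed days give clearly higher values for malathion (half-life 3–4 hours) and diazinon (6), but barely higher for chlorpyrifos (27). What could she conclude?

With first-order elimination, each night's urine reflects that day's intake plus whatever remains from earlier days. Alternating conditions daily separates them only if most of a dose clears within 24 hours. The fraction remaining after that time is about 1% for malathion, 6% for diazinon and 54% for chlorpyrifos.

Could that carryover hide a real chlorpyrifos effect? It could, because residue from unwashed days raises the clean-day samples, while intake from the meals themselves accumulates under both conditions. Suppose that handling doubled the daily intake of each pesticide. Once the alternating pattern settled, unwashed nights would exceed clean nights by roughly 100% for malathion and 80% for diazinon, but only 20% for chlorpyrifos. With three pairs of nights per child and ordinary variation in urine collection, that could easily look barely higher.

She can therefore conclude that eating with unwashed hands in the usual surroundings adds to malathion and diazinon exposure, and can estimate how much after allowing for the fraction of each dose excreted in the collection window. She cannot conclude that handling contributes little chlorpyrifos, since the pattern is what she would expect even if it contributed equally to all three. Fitting a model that includes carryover would give an imprecise estimate. A better design would hold each condition for about five or six days, or four to five half-lives, and compare urine from the end of each block.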